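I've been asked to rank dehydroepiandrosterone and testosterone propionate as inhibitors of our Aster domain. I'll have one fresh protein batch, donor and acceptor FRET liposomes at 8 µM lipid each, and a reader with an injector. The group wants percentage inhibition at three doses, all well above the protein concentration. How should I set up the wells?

Variation in protein activity needn't trouble me, since one batch covers everything. But these compounds have two possible homes, a binding pocket and a bilayer, and I must choose which they meet first. Anything offered only the pocket can occupy it more fully than it will once the bilayer competes. If I premix steroid and protein, my early readings will probably catch the steroid still moving out to the liposomes. Both compounds could look almost perfect, and I'd lose the ranking.

With Aster domains, that order gives a lag that grows with dose, then fast transfer, so initial slopes flatter the inhibitor. Starting with steroid and liposomes leaves hardly any lag, and inhibition is partial both ways. I'll therefore incubate each steroid with the liposomes for two minutes, inject protein to 125 nM, and read every ten seconds for ten minutes or more. After checking that no trace accelerates, I'll subtract protein-free slopes and compare with vehicle, keeping order, lipid and solvent identical for both compounds.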